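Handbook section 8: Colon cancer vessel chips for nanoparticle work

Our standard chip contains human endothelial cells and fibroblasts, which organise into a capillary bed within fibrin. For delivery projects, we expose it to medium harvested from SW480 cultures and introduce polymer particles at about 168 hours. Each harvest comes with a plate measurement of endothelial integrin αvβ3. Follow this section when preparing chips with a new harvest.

1. Give complete endothelial medium for 24 hours, then leave out VEGF and FGF, including in controls. The working dose below assumes this timing.
2. At 48 hours, begin one-third harvest and two-thirds fresh medium, with the remaining supplements at normal final levels. This choice matters most. Do not go to half or beyond for a better integrin reading, because overgrown, distorted vessels often fail to conduct.
3. On a first run, also maintain VEGF and FGF in chips with and without harvest. Labs differ on withdrawal, and this check is especially useful when controls flow poorly.
4. Include a lower fraction and matched medium incubated without cells. The dose ceiling is only loosely established, and carried-over serum may contribute.
5. Restore a 10 mm reservoir difference daily in alternating directions to sustain interstitial flow, and refeed every 48 hours.
6. Tolerate some fragmentation near day five, as it is expected.
7. Qualify the dose and schedule with 70 kDa dextran on day seven, since particles need a continuous route. Accept bulbous, tortuous beds that fill. Dilute further if dye stalls or gel detaches.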